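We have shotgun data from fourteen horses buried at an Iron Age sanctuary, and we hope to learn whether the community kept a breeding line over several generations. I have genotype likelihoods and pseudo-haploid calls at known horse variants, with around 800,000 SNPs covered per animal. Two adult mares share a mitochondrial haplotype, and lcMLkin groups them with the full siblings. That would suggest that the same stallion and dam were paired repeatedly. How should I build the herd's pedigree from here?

First test whether those mares are dam and daughter. In ancient human data, lcMLkin can inflate k0, the unshared fraction of the genome, until parent and offspring cluster as siblings despite good coverage. The frequency and cause are unknown, so check your horses directly.

Plot mismatches divided by overlapping SNPs along each autosome, and call the average for unrelated horses b. Dam and daughter stay near 0.75b. Sisters have the same mean but show long stretches at b, 0.75b and 0.5b. Begin with 1 Mb windows and enlarge them until sqrt(p(1−p)/n), for rate p and n SNPs, is well under 0.25b. Compare with any secure pairs of similar coverage.

Segments identical by descent provide a second check, covering nearly all the autosomes for dam and daughter and about three quarters for sisters. However, ancIBD was built for humans, so you would need imputation and segment calling validated for horses.

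Inspect runs of homozygosity, because close breeding shifts these expectations. Assign generations only where the evidence is clear and fits the other horses. Otherwise, report first-degree relatives of unresolved type.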